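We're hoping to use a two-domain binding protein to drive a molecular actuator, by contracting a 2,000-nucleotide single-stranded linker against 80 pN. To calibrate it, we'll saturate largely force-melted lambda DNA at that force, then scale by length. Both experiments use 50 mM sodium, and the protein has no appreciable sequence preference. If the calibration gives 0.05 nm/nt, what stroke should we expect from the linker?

The change of sequence is what most people would query, but your protein is indifferent to it. The change in the number of strands matters more: your standard contains a slack filament that your device lacks. Binding such a filament to its tensioned neighbour makes a stiffer, two-ply cable, which extends less under the same pull. None of that movement transfers to a one-ply device.

In the calibration, the extra ply is lambda's peeled complement, still attached. Some proteins probably couple it to the loaded strand, although the evidence is indirect and yours may behave differently. Simple scaling promises a 100 nm stroke, and you could end up designing around motion that the linker can't deliver. An overestimate of about tenfold is possible, which would leave you nearer 10 nm, but the true figure depends on the protein and has to be measured.

You can see the difficulty by calculating the extension of an uncompacted strand at full and half load. With a contour length of 0.565 nm/nt, a persistence length of 0.72 nm and a stretch modulus of 800 pN, the extensible freely jointed chain gives about 0.60 nm/nt at 80 pN and 0.55 at 40 pN. Load sharing could therefore supply your whole calibration signal.

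Calibrate on a true single strand instead. Put two nicks in one strand of a duplex, overstretch it to shed the segment between them, and verify the bare force curve. Then saturate it at 80 pN in your working buffer. Multiply that shortening per nucleotide by 2,000 to get the stroke.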